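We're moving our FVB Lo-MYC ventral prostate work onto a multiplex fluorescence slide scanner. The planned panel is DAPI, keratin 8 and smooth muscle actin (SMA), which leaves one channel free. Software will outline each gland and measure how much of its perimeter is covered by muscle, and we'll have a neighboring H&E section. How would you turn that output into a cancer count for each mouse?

Give the free channel to keratin 5, and use SMA coverage only to select glands for review. Cribriform prostatic intraepithelial neoplasia (PIN) in this model is often almost bare of SMA while holding on to some basal cells. A coverage cutoff therefore risks counting it as cancer on any instrument.

Check both markers in benign glands, then examine flagged borders beside the H&E. Label bridged glands without stromal extension as PIN, logging complete SMA gaps. Label buds passing through SMA-free regions into stroma as apparent microinvasion, whatever their keratin 5 signal. Keep unequivocal carcinoma for infiltrating glands with no basal cells, confirmed on a deeper cut. This is a usable scheme whose superior accuracy hasn't been demonstrated.

Why the markers diverge is unsettled. Muscle may thin before invasion, with basal cells vanishing only once invasion is frank. Alternatively, a complete gap may mark invasion in progress, with basal cells inherited from the parent gland, in which case demanding their absence would miss early cancer. Your workflow is the same either way: export the two invasion categories as separate counts.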